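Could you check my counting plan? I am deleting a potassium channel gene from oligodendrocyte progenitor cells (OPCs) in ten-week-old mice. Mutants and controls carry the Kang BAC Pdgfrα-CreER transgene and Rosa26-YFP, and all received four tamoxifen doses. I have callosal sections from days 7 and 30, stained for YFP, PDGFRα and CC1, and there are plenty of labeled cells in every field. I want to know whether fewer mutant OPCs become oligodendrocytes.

Go ahead and count these sections. Abundant labeling with the Kang driver is a concern when the reporter is Tau-mGFP, because that combination can fill the tissue with GFP and hide individual lineage cells. Your reporter is Rosa26-YFP, with which this driver is specific. It recombines about nine in ten OPCs, so well-populated fields are what you should expect, and you have no reason to change lines.

1. Code the slides and choose matched callosal levels.
2. At day 7, calculate the share of PDGFRα-positive cells that carry YFP, and check that it is similar between genotypes.
3. At both times, score YFP-positive cells as PDGFRα-positive progenitors, CC1-positive oligodendrocytes or neither.
4. Divide the number of cells positive for both YFP and CC1 by the total YFP count. Compare genotypes using one value per mouse.

As with any conditional knockout, verify loss of the channel separately, since YFP reports recombination only at its own locus. A lower oligodendrocyte fraction at day 30 would then mean that fewer labeled mutant cells had differentiated and survived.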